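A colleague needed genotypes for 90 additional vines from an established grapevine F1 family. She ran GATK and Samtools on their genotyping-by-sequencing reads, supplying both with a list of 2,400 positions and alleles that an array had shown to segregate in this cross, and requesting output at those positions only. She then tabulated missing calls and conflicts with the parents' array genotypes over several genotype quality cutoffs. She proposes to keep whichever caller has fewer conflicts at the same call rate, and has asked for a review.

Her comparison suits the job, and she should go ahead.

Judging callers at shared, segregating markers becomes misleading when the programs are also discovering variants. A caller that too readily declares heterozygotes then creates rare-allele SNPs at positions where the family has no variation. Those positions fall outside the shared set, so the caller can score well while its full output is badly contaminated. That situation calls for sorting every reported site by heterozygosity and allele frequency and counting the monomorphic-site errors separately.

Here, both programs were confined to positions already known to segregate in this very cross. Neither file can contain an extra crop of monomorphic sites, and the markers she is scoring are all the markers she will use. The array also supplies the parental genotypes, so she has no need to infer cross types from population statistics.

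She is right to match call rates, because quality scales differ between programs. She can take the caller and cutoff with the fewest conflicts at the completeness she needs, and add the new vines to the map.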